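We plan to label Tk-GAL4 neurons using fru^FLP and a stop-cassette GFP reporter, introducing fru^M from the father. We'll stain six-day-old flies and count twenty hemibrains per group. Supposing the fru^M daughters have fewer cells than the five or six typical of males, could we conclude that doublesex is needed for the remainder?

Your labeling tool occupies the very gene you're testing. An insertion like that is also an allele, so it may alter the trait it reports.

Your daughters would be fru^M/fru^FLP, and fru^FLP is hypomorphic, equivalent to neither wild type nor a null. The partner of fru^M matters in these cells: one copy specifies them fully over the fru^4-40 deficiency, but incompletely over wild type. Nobody knows why, so neither outcome predicts yours. A low count could lead you to credit doublesex with cells that FruM can specify in another genotype.

You therefore couldn't draw that conclusion. Replace fru^FLP with Otd-nls:FLPo, which lies outside the locus, and identify the cells by their projections and FruM staining. Put fru^4-40 in the reporter stock, then compare fru^M/fru^4-40 females with +/+, +/fru^4-40 and fru^M/fru^4-40 males, recording faint cells too. Expect matching counts, and consider doublesex only if a deficit survives over the deficiency.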